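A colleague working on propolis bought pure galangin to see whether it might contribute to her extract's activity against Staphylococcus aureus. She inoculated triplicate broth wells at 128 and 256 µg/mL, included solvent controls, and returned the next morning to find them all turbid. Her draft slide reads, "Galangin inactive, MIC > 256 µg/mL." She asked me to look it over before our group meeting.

The slide claims more than she measured. Galangin is among the flavonols that can work better at lower concentrations, with overnight growth reappearing at only two- to fourfold above the MIC. Both her doses could lie beyond its active range, and triplicates would simply repeat the miss.

I suggested the caption "Growth at 128 and 256 µg/mL overnight; MIC not determined," with the actual incubation time added.

Her next plate should halve the concentration stepwise from 512 to 8 µg/mL, keeping solvent equal throughout. She should subtract a bacteria-free blank at each level and judge every well separately. A reduction of 50% anywhere deserves follow-up, however cloudy the stronger wells look. If 8 inhibits, she should go lower. The final slide should show the lowest reproducibly growth-free concentration alongside any higher ones that grew.

She may find no window, since the evidence is narrow and findings differ among labs. Repeating the plate with hourly OD600 readings for a day would check this. Her other propolis constituents need their own series, as some flavonoids inhibit only at high doses.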